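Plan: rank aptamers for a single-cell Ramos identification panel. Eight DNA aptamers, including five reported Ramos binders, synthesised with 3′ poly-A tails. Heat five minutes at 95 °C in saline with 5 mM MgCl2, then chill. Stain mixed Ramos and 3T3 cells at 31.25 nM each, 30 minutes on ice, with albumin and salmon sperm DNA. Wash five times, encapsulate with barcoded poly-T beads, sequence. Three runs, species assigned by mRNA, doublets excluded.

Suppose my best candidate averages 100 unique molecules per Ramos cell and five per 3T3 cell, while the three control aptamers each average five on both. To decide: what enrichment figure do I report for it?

Let's start with 100 divided by five, and see whether anything distorts either number.

First, could free aptamer carried into droplets swamp the counts? At 31.25 nM we have about 20 million copies of each per nanolitre, roughly a droplet's volume. If each wash dilutes about fiftyfold, five washes leave under 0.1 copy per droplet. Poorer washes could leave a few, and cells hold some nonspecifically, but the controls already measure that combined floor at five counts on both cell types. It can't explain 100.

Next, the candidate could come off Ramos cells while they wait for encapsulation, since aptamer dissociation can take only minutes. That would lower the Ramos count and could put free candidate into 3T3 droplets. If the transfer were substantial, we'd see the candidate above the controls on 3T3, and we see five against five. Losses during washing remain possible, so our ranking reflects retention under this protocol, which is what the panel needs.

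Finally, does capture saturate? A bead typically carries tens of millions of poly-T primers or more, against roughly a few hundred thousand mRNAs per cell. Even if we detect only 1% of the aptamers, 100 counts means about 10,000 molecules, so there is ample room. An eight-base molecular identifier offers about 65,000 codes, making collisions negligible too. Equal control counts also argue against a large recovery bias between the cell types.

So we report 20-fold enrichment on Ramos over 3T3, giving the means of 100 and five and the spread across the three runs. Normalising to the controls leaves it at 20, because their ratio is one. We shouldn't subtract background and divide 95 by zero. We simply add that the 3T3 signal is indistinguishable from the controls, so this is measured count enrichment and the underlying binding selectivity could be higher.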